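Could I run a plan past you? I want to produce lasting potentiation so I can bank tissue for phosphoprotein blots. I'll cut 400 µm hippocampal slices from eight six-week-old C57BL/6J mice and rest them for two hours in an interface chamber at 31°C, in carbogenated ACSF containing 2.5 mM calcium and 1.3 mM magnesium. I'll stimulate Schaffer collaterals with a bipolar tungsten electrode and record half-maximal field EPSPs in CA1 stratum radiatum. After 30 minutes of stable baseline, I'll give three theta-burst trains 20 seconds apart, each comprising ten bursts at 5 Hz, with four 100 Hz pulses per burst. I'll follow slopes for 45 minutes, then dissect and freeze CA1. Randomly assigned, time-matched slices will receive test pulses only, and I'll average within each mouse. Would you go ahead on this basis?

A freshly cut slice has just endured ischemia, mechanical injury and a surge of glutamate, all of which disturb phosphorylation. The first concern is whether that disturbance persists into the experiment. Two hours at 31°C in an interface chamber, followed by 30 minutes of stable baseline, gives metabolism and transmission reasonable time to settle. Some sites may never return to their state in the living animal, but the time-matched controls share that history.

During induction, the synapses receive 120 pulses in under a minute. Bursts spaced 200 milliseconds apart arrive while inhibition is weakened, allowing depolarization to relieve the magnesium block of NMDA receptors. The calcium and magnesium concentrations support this, and half-maximal responses leave room for growth. Injury or lasting transmitter depletion is unlikely with such brief trains, and the recordings will show whether potentiation occurred.

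Over the next 45 minutes, some early kinase signals will fade while others persist. The tissue will therefore represent early maintenance of potentiation, which suits the aim, although it will not establish persistence over hours. Only a fraction of CA1 synapses will be potentiated, so small changes could be diluted in the lysate. That limits the meaning of a negative blot without undermining the comparison.

Finally, the cells remain enzymatically active between leaving the chamber and freezing. A long wait could deplete ATP and let phosphatases erase differences, but the plan moves directly from recording to dissection and freezing, with no holding step. Controls undergo the same cutting, as well as the same electrode contact and test pulses, so handling is unlikely to masquerade as an effect of theta bursts.

I would go ahead as planned. I am fairly confident that this protocol will yield tissue that is still potentiated at collection, with suitable controls. The remaining risk is that a particular phosphorylation change is too brief or too local to detect, which is a question for the blots.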